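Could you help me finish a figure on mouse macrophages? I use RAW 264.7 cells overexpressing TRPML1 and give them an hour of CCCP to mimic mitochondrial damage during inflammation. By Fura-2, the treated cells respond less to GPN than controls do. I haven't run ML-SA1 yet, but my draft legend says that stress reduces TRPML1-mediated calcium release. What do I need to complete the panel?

That legend could have the direction backwards. GPN roughly reports how much Ca²⁺ is stored, whereas the ML-SA1 peak reflects how far release outpaces clearance. Mitochondrial ROS keep TRPML1 opening more often, so lysosomes can lose some Ca²⁺ and still release the remainder faster on stimulation. Overexpression does not make the store the limiting factor by default. I would expect your ML-SA1 peak to grow.

Choose an ML-SA1 dose well below saturation in control cells. Run it and GPN on separate sister coverslips in Ca²⁺-free solution with 1 mM EGTA. Subtract baselines, then divide each treated peak by its vehicle counterpart.

If GPN falls and ML-SA1 rises, write that the results suggest sensitized TRPML1 with an ongoing leak. If both fall, depletion is likely, although it could be hiding sensitization. You will have to measure the size of any effect in macrophages. Because GPN can also mobilize ER Ca²⁺, support the interpretation with whole-endolysosome recordings, looking for a raised basal current that 5 mM N-acetylcysteine largely prevents.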